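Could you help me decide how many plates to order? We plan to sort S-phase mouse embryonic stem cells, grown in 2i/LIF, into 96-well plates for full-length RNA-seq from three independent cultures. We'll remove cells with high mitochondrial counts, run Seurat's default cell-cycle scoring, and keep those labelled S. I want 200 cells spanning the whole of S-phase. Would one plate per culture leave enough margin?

Your margin depends mostly on that last filter, which lets markers chosen in one system overrule a measurement made in another. Where borrowed markers fit badly, a classifier finds little evidence for anything, and samples collect in whichever category requires none.

Seurat's markers come from human tumors, and its category of last resort is G1, assigned whenever the S and G2/M scores are both negative. Scores scattered around zero would put about a quarter of cells there. With S-phase cells like yours scored alone, expect more than half, probably because of species or cell-type mismatch. The few S calls also lie below about 40% genome replication, while the few G2/M calls lie above about 70%. Extra plates would therefore buy you more early S cells and leave the rest missing.

Drop the label filter, and derive progression markers in your own line, since they transfer poorly. Lyse each cell with carboxylic acid magnetic beads, using the supernatant for RNA and the retained chromatin for DNA. Budget about four million DNA reads per cell, plus wells for G1 controls. Keep cells that are 10–90% replicated and fit expression against that percentage. Run one plate this way first, and use its yield to size the order.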